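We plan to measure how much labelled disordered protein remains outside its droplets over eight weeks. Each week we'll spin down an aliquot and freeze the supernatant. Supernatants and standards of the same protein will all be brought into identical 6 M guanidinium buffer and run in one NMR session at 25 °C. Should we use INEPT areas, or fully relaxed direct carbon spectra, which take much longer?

Week-to-week spectrometer drift would be most people's worry, but your single session removes it. You are also reading amounts from a motion-sensitive signal across ages, and whichever sample moves fastest can look fullest. Inside ageing droplets, INEPT can grow and narrow despite solid that starts forming within hours, probably because the liquid protein tumbles faster. It can even keep growing after the solid's cross-polarization signal levels out. Labs' experience is mixed, so intact droplets call for a check and two separate curves.

That error requires motion to differ between samples during measurement. Yours will all be unfolded in the same solvent at the same temperature, so the chains will relax alike whatever their history, and signal per molecule will match the standards.

Use INEPT. Keep the acquisition settings fixed, integrate the same region throughout, and read concentrations from the standard curve, allowing for dilution.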